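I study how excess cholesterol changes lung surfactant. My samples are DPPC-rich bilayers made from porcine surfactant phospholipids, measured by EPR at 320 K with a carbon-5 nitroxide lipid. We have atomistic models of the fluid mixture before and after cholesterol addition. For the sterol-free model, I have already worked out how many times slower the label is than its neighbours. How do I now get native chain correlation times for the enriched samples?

The usual move is to divide every probe time by your sterol-free factor, but that factor can itself change with cholesterol. In simulations of fluid DPPC it roughly doubles, because the label slows while the native upper chain, although much more ordered, relaxes about as quickly as before. Nor can order supply the answer, since a cone model with unchanged diffusion wrongly accelerates the host.

Analyse each composition afresh. Track the unit normal u to the two C–H bonds at sn-2 carbon 5, and the normal to the label's two N–C bonds. A single C–H direction is not comparable. Compute C(t) = ⟨3(u(0)·u(t))² − 1⟩/2 across molecules and time origins, verify that it settles, and fit:

C(t) = S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)].

Read order from S and, independently, time from wτ1 + (1 − w)τ2.

Support for this pattern is uneven even in DPPC, and surfactant is a mixture. Check the label by predicting its spectra, and check the native chains by deuterium NMR relaxation.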